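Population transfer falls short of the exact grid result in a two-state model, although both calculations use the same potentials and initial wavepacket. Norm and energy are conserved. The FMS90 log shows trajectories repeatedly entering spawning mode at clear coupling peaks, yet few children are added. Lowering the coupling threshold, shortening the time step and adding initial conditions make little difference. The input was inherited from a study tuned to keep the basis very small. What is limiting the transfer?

Most likely the inherited OMax is rejecting children, leaving too few basis functions to receive population. In FMS90 it sets both the minimum parent-child overlap at spawning and the maximum overlap with existing functions after back-propagation, so either extreme can block spawns. The spawning messages and FailSpawn.log should distinguish these causes:

1. If children overlap too much with existing functions, raise OMax to about 0.5.
2. If children overlap too little with their parents, lower OMax to about 0.5.
3. If spawning stops at a fixed basis size, raise MaxTraj severalfold.

Rerun one initial condition at OMax 0.4, 0.5 and 0.6, comparing accepted spawns and transfer against the grid, since this range is empirical. Also lower PopToSpawn to 0.01 or below so weakly populated children can spawn. If the basis grows but the shortfall remains, propagate several coupled initial Gaussians and use exact matrix elements if available. Norm and energy can be conserved even in a badly incomplete basis.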